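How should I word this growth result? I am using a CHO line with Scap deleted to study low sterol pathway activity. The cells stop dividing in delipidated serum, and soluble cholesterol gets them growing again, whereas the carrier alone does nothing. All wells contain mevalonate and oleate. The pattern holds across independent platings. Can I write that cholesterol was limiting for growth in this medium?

Yes, that is the right reading. Cholesterol rescues become ambiguous when the supplement can remove the inhibition itself. This is a concern with 25-hydroxycholesterol, because cholesterol given with it can bring SREBP-2 target transcripts back up. The rescued cells may then have resumed their own synthesis, and you would need to measure those transcripts before interpreting the recovery.

Your pathway is off because Scap is deleted. SREBP-2 needs SCAP to carry it to the Golgi for activation, and cholesterol cannot replace a missing protein. You have also added no oxysterol for it to counteract. The block is therefore present in the rescued wells too, and you need no extra expression experiment to establish that.

Analyse the growth data in the ordinary way. Within each plating, divide the cell count with cholesterol by the count with carrier. Average the log ratios across platings, calculate a confidence interval, and convert back to a fold change. Then state that cholesterol was limiting for growth of Scap-deficient cells in delipidated medium containing mevalonate and oleate.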